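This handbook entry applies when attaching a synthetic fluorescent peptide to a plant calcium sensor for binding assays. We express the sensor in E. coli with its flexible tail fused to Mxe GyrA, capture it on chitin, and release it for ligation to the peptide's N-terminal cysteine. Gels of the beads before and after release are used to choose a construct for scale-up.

Ranking constructs by release alone overlooks protein that hydrolyzed before harvest and can no longer accept the peptide.

1. Make a tail ending in Gly your first construct, and keep another junction as backup. Gly tends to lose under a tenth in cells, whereas the commonly recommended Lys, Arg and Gln can lose approaching half at 25–37 °C.
2. Induce a pilot for six hours at 25 °C. The evidence for Gly is slim, varies between labs and covers only flexible GyrA junctions, so each sensor needs checking.
3. Run the cells on a gel without thiols, which could cause further cleavage. Divide intensities by molecular masses, then calculate free intein over free intein plus fusion to estimate loss.
4. Cleave with 200 mM MESNA in well-buffered HEPES, pH 7.4, for 12 hours or longer at room temperature. These conditions can give good recovery despite glycine's sluggish reputation. Inspect the beads for remaining fusion.
5. Verify the 124 Da gain, test ligation and assay calcium binding, because released protein is useful only if it joins and functions.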